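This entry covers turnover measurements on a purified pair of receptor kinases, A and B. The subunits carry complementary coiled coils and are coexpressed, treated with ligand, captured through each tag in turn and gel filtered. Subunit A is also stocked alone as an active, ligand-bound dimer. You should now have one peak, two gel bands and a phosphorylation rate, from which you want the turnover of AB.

1. Measure the molar A:B ratio, R, by quantitative mass spectrometry, because similarly sized AA can survive these purification steps and make up half the pool.
2. Calculate the heterodimer fraction, f = 2/(R + 1), assuming only AA and AB are present.
3. Assay AA under matched conditions, because it contributes signal. For independent species, k_AB = [k_obs − (1 − f) × k_AA]/f.
4. For EGFR/HER2, cross-check by replacing EGFR's dimerization arm, which disrupts homodimers but spares HER2 binding and phosphorylation. Recheck composition, since this variant is unvalidated for turnover measurements.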